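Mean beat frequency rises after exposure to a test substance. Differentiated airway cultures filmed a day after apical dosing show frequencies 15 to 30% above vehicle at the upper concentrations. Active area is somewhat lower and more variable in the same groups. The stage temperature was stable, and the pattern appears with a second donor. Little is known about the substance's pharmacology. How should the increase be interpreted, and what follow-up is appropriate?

Treat the increase as a reproducible signal that may reflect irritation or injury, given the falling active area. Mild stress can speed cilia through ATP release and calcium signalling. The mean can also rise because slower cells stop and drop out of the measurement. Altered mucus load or surface liquid, and direct pharmacological stimulation, are the other main possibilities. Confirm survival too, since largely dead tissue can still score a high frequency and substantial active area, possibly from moving debris or detached cells.

Begin with the existing videos and compare frequency distributions for each insert. In living tissue, loss of the slow end alone suggests dropout, whereas a shift beyond the vehicle range supports true acceleration. Check in slow motion for loose material and shortened or poorly coordinated strokes too.

Next, repeat with at least three inserts per group, filming the same fields before dosing, at about 30 minutes, 4 hours and 24 hours, and a day or two after washout. Match vehicle volume, pH and osmolality, and include forskolin as a positive control. At 24 hours, film before and after a gentle wash, since an immediate loss of the difference points to mucus, debris or readily reversible stimulation. Add bead transport, TEER, LDH and resazurin on the filmed inserts, then stain for ciliated cells. Where low viability is backed by high LDH, barrier collapse or cell loss, report the insert as cytotoxic and omit it from both frequency and active area fits.

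An early, reversible rise with preserved viability, transport and ciliation supports stimulation, and would justify calcium or cAMP studies. Reduced transport, barrier damage or persistent loss of active area should be treated as adverse, however fast the remaining cilia beat.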